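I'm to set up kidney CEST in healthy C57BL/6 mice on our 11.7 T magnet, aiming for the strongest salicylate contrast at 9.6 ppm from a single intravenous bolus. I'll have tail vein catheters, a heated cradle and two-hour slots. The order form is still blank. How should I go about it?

The job specifies what I detect, but leaves open what I inject. Those needn't be the same compound. When the body converts a precursor quickly, activation costs almost nothing, and the form that reaches the organ best may give the most signal.

Aspirin has no phenolic proton to exchange, so a phantom screen would make me reject it. In a mouse, though, esterases turn it into salicylate within minutes. Ordering sodium salicylate by reflex would leave me near 5% contrast when about 15% seems available. That gap rests on little evidence, and weaker albumin binding is only a possible explanation.

So I'll use aspirin DL-lysine, which rises faster and higher in kidney, and pilot it against equimolar sodium salicylate. I'll make it fresh at 300 mM in sterile water, inject 100 µL, and confirm that the mice tolerate roughly 240 mg/kg of aspirin. I'll take baselines first and scan for 60–70 minutes, expecting both peaks at 30–40.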